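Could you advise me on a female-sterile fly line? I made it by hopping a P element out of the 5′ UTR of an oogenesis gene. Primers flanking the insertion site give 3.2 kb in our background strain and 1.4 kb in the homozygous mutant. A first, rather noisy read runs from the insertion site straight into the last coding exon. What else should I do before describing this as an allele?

Ordinary breakpoint sequencing and rescue should be enough. A wider search matters when an excision line has a phenotype but looks intact where the element sat. Such a line can hide a change of a few bases a kilobase or two away, so the whole gene and its flanks must be compared with the parental chromosome. Your line has lost about 1.8 kb, including the coding sequence ahead of the last exon. That deletion already accounts for a loss of function.

First, repeat the PCR on fresh homozygous DNA and read the junction cleanly on both strands. Align it with the parental sequence, record both breakpoints, and note any filler bases or leftover element. Check the annotation for other genes in the deleted interval, including any nested in introns.

Next, cross the line to a spanning deficiency and test the fertility of daughters carrying both chromosomes. They should be sterile if this locus is responsible. Finally, introduce a wild-type transgene into the mutant. If fertility returns, report the line as a deletion allele.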